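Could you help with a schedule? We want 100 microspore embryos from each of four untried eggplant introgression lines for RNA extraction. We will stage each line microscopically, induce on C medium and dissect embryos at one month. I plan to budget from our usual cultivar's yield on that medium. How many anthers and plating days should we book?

Most people would worry about bud stage, but your microscopy covers that. My concern is that one procedure, and its yield, are being carried over to unlike subjects. Those whose needs lie furthest from it fall short of the forecast. In gait analysis, similarly, a time window that captures the rise of one signal's curve cuts another's off early.

Here the borrowed procedure is C medium. A line that it doesn't suit may give only callus, leaving you with no embryos however many days you book.

Such genotypes can give direct embryos within a month if the 2,4-D and kinetin recipe is replaced by half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. The cause is unknown and the evidence narrow, so book a pilot first, with three replicates of 15 anthers per line on both media. Choose a medium, preferably one that serves all four since you are studying RNA, and divide 100 by each line's normal embryos per anther. A yield of 0.2 would mean 500 anthers, which then sets your plating days.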